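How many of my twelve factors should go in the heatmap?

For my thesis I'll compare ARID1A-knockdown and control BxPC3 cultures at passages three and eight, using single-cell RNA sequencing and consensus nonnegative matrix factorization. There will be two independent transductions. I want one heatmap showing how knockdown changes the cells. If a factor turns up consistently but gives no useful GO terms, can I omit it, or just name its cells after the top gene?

**Best answer:** Show it, but don't name a population after it. ARID1A-depleted BxPC3 cultures have a recurrent factor whose genes remain weakly coexpressed even at the highest usage. It is biologically meaningful: usage tracks clonal ATAC peak entropy, and degrading SMARCA4 lowers both entropy and the factor's module score. Yet its top cells resemble each other less than those of coherent programs.

GO terms cannot reveal this, so compare against shuffled data. Convert usages to per-cell fractions. Using each factor's top 20 genes and top 5% of usage-positive cells, get median cell-cell and gene-gene Pearson correlations from 200 draws of up to 100 cells. Then independently shuffle 1,500 variable genes plus your factor's top 50 across cells, refit twelve factors and rescore, 30 times. Test similarity with a two-sided, +1-corrected empirical P value.

A technical factor might pass too, so analyze your second transduction separately, matching on behavior as well as genes. Expect weak coexpression and below-null similarity in both. Plot all twelve factors and, on that result, caption this one "recurrent, weakly coordinated expression."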